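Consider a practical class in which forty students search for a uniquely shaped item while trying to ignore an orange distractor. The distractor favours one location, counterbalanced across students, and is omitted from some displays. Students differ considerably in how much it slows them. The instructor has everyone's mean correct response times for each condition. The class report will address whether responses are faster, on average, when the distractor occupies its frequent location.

Suppression scores need special care when they are correlated with another personal characteristic. They partly reflect each person's susceptibility to capture, and their reliability may depend on a few extreme individuals. Such questions call for capture adjustment and a bivariate outlier check.

This report, however, concerns the class average. Group-level suppression is robust even when individuals cannot be ranked reliably, so the ordinary analysis is right. Subtract each student's frequent-location mean from their rare-location mean, test these differences against zero with a t test, and report the average with its confidence interval.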